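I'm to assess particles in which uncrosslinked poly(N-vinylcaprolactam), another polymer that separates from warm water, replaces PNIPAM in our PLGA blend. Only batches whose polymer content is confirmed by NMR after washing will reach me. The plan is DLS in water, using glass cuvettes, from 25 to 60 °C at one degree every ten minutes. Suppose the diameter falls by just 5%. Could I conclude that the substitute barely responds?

Loss of the polymer during washing would be most people's first thought, but the NMR check covers that. I'm less comfortable judging loose chains by a single route through their transition. If they regroup and then become stuck, their final dimensions can depend on how much time they had, and one programme reveals only one possible outcome.

Uncrosslinked PNIPAM blends behave like this, perhaps because rapid heating seeds more and smaller globules. At 0.1 °C/min, which is my planned rate, nearly all of their size reduction can be hidden, and waiting in water doesn't appear to restore it. For the substitute this is only a suspicion, but I could be rejecting a useful material.

I could claim 5% at that heating rate and nothing broader. Before calling it unresponsive, I'll take an aliquot at the same concentration directly from 25 to 60 °C at 10 °C/min or faster, read after about 30 seconds, and check recovery on cooling. If rate matters as it does for PNIPAM, this should give a clearly smaller diameter over three cycles. I would then report the jump's reduction with its measured rate, and use the staircase only to place the transition.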